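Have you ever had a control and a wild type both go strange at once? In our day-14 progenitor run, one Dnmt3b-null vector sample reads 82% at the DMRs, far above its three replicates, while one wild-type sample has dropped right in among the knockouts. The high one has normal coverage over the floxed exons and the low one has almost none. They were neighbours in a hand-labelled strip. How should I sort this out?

This is almost certainly a swap. A true null can't have normal coverage over the deleted exons, a wild type shouldn't lack it, and the tubes were neighbours. Failed deletion would explain only the high sample.

- Confirm identity independently of methylation, using deletion-junction reads, vector reads, and sex or SNPs where informative.
- Genotype the leftover DNA and original pellets to find where the switch happened, and check the rest of the strip.
- If the results agree, correct the sample sheet, leave the raw files untouched, and document why. Show that your conclusion also holds without the pair.

If several null treatment groups shared the strip, establish that the low sample carries the control vector. Drop any sample whose identity stays uncertain.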